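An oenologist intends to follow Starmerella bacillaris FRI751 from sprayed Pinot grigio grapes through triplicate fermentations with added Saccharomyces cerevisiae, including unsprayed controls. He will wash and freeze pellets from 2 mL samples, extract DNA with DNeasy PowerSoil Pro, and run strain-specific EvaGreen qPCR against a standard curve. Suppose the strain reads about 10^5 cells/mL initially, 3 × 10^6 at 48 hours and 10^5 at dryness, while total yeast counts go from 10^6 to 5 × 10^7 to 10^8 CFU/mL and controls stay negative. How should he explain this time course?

Let's put the numbers side by side. The strain rises thirtyfold, then falls thirtyfold, going from roughly 10% of the total to 6% to 0.1%, although we are comparing DNA equivalents with CFU. Negative unsprayed controls make cross-reaction unlikely, but cannot reveal lost signal.

So suppose the late fall were false. We would need poor extraction or PCR inhibition specifically at dryness, costing about five cycles. Yet total yeast only doubles after 48 hours, the pellets are washed, and the kit combines bead beating with inhibitor removal. A small bias is plausible, but a new thirtyfold loss is not. Spiking a known number of cells into unsprayed finished wine before pelleting would check this. Settling could also remove cells from the sample, though 10^8 CFU/mL suggests plenty of yeast remains suspended, and mixing before sampling covers it.

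We might instead be counting dead cells whose DNA still pellets. That would make the final reading overstate survival, so the real decline in living cells could be steeper. It would not create the fall.

He should explain this as ordinary succession. FRI751 carried over from the sprayed grapes, multiplied through about five net doublings in the first 48 hours, and then declined as Saccharomyces dominated, probably through rising ethanol, oxygen and nutrient depletion, and competition. Because its concentration per millilitre falls, it was lost as well as outnumbered. The true peak may lie between samples, and the final 10^5/mL should be reported as cell equivalents, which need not all be viable.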